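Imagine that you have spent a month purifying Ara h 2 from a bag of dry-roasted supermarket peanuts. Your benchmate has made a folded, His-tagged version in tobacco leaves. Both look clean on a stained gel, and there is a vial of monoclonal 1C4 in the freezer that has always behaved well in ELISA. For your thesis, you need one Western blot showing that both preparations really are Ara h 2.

Your most important decision comes before you load the gel: put DTT in the sample. I know that feels wrong. Disulfides hold this protein together, the ELISA works, and you want to protect the epitope. But leave the reductant out, and your benchmate's lane can turn purple while yours shows nothing at all. You would doubt a month of good work because of a control that 1C4 recognizes either way.

So divide each preparation in two. Give one half SDS buffer with DTT at a final 75 millimolar, and give the other the same buffer without it. Heat for ten minutes at 95 degrees, load two micrograms per lane with the sets well apart, and probe at one in a thousand. Stain a twin gel to show that the protein is there. Two bands around 16 to 18 kilodaltons in your reduced blot lane support its identity.

Why does this happen? We don't know, and we can't even blame roasting. Other antibodies need their target's disulfides intact, so try both treatments whenever you change antibodies.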